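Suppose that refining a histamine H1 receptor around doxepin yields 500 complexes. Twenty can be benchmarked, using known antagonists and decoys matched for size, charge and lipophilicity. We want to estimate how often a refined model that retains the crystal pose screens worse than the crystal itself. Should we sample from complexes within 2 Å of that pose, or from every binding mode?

Trivially distinguishable decoys are the familiar worry, but these are property-matched. A subtler concern is that a fixed cutoff excludes models untested, and any good ones of an unexpected kind go with them. When the aim is to find the best screener, this matters: a pocket formed around a flipped ligand can win, so diverse contact patterns must be tried.

Such a pocket may well lie among these 500. However, the question concerns only models that retain the pose, and no result from outside that group can change the fraction that fails within it.

Apply the cutoff and draw twenty qualifying models at random. Dock the same compounds into each and into the crystal, and report the fraction with poorer early enrichment, with its confidence interval.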